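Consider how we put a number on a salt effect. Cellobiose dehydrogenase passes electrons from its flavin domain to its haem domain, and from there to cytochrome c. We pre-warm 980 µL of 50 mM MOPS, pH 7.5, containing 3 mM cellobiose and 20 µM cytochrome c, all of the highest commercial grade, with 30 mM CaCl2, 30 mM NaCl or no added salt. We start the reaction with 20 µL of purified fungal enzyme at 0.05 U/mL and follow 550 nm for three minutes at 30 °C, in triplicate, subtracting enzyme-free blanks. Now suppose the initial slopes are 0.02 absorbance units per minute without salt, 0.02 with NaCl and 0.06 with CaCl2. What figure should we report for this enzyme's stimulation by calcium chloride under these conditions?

Let's follow the electrons from cellobiose to flavin, to haem, to cytochrome c. With a difference coefficient of roughly 20 per mM per cm and a 1 cm path, our slopes mean about 1 and 3 µM cytochrome reduced per minute. Cellobiose barely changes. At the flavin, electrons could escape to oxygen, but that reaction is slow, and so little enzyme makes too little peroxide to reoxidise much cytochrome in the opening seconds.

Next comes the hop to the haem, where calcium probably acts. Could divalent metals carried in with the proteins already be raising our baseline? The enzyme is diluted fiftyfold, and even one ion per cytochrome would supply only 20 µM. Screening or bridging these acidic surfaces generally takes millimolar concentrations, so that is far too little. MOPS binds calcium weakly, leaving our addition available.

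Finally, the electrons accumulate on cytochrome c, and the blanks remove nonenzymatic reduction. The fastest reaction could consume about 9 of our 20 µM in three minutes, so its trace may bend. However, we are using initial slopes, and only about 8% is consumed in the first thirty seconds.

We should report 0.06 divided by 0.02, a threefold stimulation (a 200% increase) of cytochrome c reduction by 30 mM CaCl2 in 50 mM MOPS at pH 7.5 and 30 °C, with no stimulation by 30 mM NaCl.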